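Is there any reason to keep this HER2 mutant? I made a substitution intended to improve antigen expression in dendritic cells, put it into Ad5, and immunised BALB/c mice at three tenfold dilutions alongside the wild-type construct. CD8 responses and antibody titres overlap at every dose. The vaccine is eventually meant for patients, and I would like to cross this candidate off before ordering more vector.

Diluting adenovirus transduces fewer cells, but each may still make ample antigen, so unequal designs can tie throughout a titration. That explanation is unproven and the evidence is narrow, so check directly. Prime and boost with 1.5 µg of each mRNA in lipid nanoparticles, confirming that wild type responds above background but below Ad5. Also compare surface HER2 in vector-transduced human dendritic cells, paired within about six donors. Keep a reproducible winner that is no worse in Ad5. Cross it off if both comparisons exclude a worthwhile gain.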